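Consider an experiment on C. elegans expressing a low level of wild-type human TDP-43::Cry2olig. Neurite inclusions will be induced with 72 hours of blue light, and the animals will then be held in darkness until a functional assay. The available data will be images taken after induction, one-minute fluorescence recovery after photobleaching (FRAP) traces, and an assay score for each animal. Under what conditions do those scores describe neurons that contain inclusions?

A one-minute FRAP trace records exchange during that minute and cannot detect loss over hours. To see why, imagine an inclusion losing material evenly over twelve hours. In one minute it loses 1/720 of its starting signal, far too little to notice. A flat trace therefore fits both a permanent inclusion and a temporary one.

These neurite inclusions are temporary. They persist without FRAP recovery through six hours of darkness, while gradual fading removes them by roughly twelve.

Let D be the delay after lights-off, A the assay's duration, and W the period over which inclusions remain well above background. The last animal is scored at D + A, so we require:

D + A ≤ W.

Taking W as six hours and D as zero gives the working rule: begin at lights-off and finish within six hours. An overnight delay breaks the inequality before scoring starts.

Since results differ between laboratories, W needs measuring in your strain:

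1. Prepare separate cohorts for 0, 6, 12 and 24 hours and for time D + A. Reusing animals would expose them to blue imaging light, which can reactivate Cry2olig.

2. Count inclusions along a fixed length of intact neurite with fixed settings, so that the amount sampled and the detection threshold stay constant.

3. Count age-matched unilluminated siblings to define background.

4. Set W to the last sampled time before counts fall toward background. If they never fall, use the last time measured.

This yields a duration without a mechanism. Disassembly, degradation and expulsion would all lower the count, so loss does not demonstrate that the protein is soluble again.

Behavioral scores also reflect the fusion's light-independent movement defect and Cry2olig's mild effect on crawling, so add dark-kept fusion animals and illuminated Cry2olig-only animals. Then end illumination when the assay is ready, keep D + A within W, and classify measurements after the decline as recovery experiments.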